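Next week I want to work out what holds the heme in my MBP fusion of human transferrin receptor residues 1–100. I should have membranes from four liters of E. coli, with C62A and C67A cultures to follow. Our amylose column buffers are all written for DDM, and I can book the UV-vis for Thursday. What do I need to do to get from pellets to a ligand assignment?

Ordinarily I'd purify once and read the spectrum, but DDM alone could hide this fragment's two-thiolate site. Its split Soret band, near 370 and 450 nm in Triton X-100, mostly disappears with the DDM recipe, probably through loss of one cysteine ligand.

So I'll halve my membranes, solubilize in 1% Triton or 2% DDM, continue in 0.1% or 0.2% respectively, and scan without imidazole. Neither tells me the native state. Matching shapes would let me keep DDM. If just one recipe repeatedly gives the split, I'll run wild type and both mutants in it, concentrations included.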